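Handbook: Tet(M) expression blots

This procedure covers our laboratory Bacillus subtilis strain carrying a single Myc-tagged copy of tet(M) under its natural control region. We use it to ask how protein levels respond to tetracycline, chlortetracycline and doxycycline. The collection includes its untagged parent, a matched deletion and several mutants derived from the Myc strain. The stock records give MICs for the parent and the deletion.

1. Assay parent, Myc and deletion strains together on all three antibiotics. One representative is insufficient, because tagging can affect close relatives differently. How commonly it does so is unknown.
2. Cover the deletion's MIC through twice the parent's in doubling steps, so that a weakened Myc strain still gives an endpoint.
3. Record parent/Myc MIC as loss and Myc/deletion MIC as retained protection. Repeat twofold differences, which may be noise.
4. Accept partial loss if protection stays clear on every drug, since following expression does not demand full activity. Rebuild an impaired construct if it nears the deletion or you need native activity.
5. Set treatments from the Myc strain's MICs, because doses the parent tolerates may arrest it. Locate each drug's induction window with growth curves and blots, including doses around 1% of the MIC.
6. Use the Myc strain as the control for its mutants, and report the tag's cost per drug, to keep the two effects separate.
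7. Check the parent's transcript levels when native dose dependence matters, since impairment can move the induction curve.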